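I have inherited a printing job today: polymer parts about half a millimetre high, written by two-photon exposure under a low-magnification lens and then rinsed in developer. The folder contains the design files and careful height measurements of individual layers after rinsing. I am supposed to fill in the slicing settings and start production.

My instinct is to step just under one layer's height, but those measurements never tested a joint. The workable step could be around a fifth of that, and overlapping layers may still slump or wash off. Turning up the laser or lingering longer is unlikely to compensate. Since that fraction may not transfer to this resin, I'll print full-height blocks, sweeping the step to below a tenth of my first guess. After developing them, I'll view their profiles and take the largest step that repeatedly keeps height and shape. I can win time back through faster scanning.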